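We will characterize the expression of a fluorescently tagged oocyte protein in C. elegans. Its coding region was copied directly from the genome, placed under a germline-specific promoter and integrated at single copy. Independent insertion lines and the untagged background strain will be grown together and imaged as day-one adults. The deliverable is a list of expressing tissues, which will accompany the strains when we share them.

Native introns can carry enhancers that act outside the tissue a promoter specifies. A germline construct can thus be expressed in the intestine as well, even when its protein is considered oocyte-specific. Intronic GATA-factor sites are a possible cause, but neither the mechanism nor its frequency is established.

**Prediction.** We will list all retained native sequence and scan both intron strands. We will compare hits with the chance expectation of 2Lp, where L is total intron length and p is the per-position match probability. Oocytes and intestine will both be scored, since a prediction from the promoter alone would leave the gut unexamined.

**Primary analysis.** We will image entire animals at standard and long exposures. From each intestinal intensity we will subtract the mean for age-matched untagged animals at identical settings. Signal will be called probably real if it exceeds control variation, is specific to the tag's channel and recurs between insertions. We will not label it autofluorescence without this comparison.

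**Follow-up.** Confirmed signal will prompt a search for intestinal transgene RNA and a comparison with a synthetic-intron version at the same locus.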